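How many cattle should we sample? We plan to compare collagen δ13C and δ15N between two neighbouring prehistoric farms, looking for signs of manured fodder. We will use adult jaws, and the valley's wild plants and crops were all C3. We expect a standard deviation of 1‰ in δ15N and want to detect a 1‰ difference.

Best answer: Herd comparisons can mislead when something besides management feeds into the score, which would change the difference you need to detect. Wild C4 herbs can exceed neighbouring C3 herbs in δ15N, by about 2.3‰ in semi-arid northern China. Reports elsewhere are mixed, so people with mixed pasture should check that offset locally and subtract it, scaled by the difference in C4 intake.

That requires one herd to eat more C4 than the other, and yours had none available. Use an ordinary power calculation on the measured values. For 80% power at a two-sided 5% level, you need about 17 animals per farm, each sampled once.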